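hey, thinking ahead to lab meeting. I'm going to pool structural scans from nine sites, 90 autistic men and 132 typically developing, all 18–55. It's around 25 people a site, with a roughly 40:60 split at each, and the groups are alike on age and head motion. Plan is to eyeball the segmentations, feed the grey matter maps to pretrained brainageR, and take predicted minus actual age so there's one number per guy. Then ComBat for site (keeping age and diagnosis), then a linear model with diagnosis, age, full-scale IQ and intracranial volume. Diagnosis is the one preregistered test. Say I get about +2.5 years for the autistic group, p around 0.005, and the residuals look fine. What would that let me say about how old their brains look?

The step I paused on is ComBat, since you tell it to preserve diagnosis and then test diagnosis. That can exaggerate the evidence when groups are unevenly spread across sites, because site and group effects become hard to separate and the final model ignores that uncertainty. But you have about 40:60 everywhere, so any error in a site's correction hits both groups alike and largely cancels. Estimating nine site means from 222 men also uses only about 4% of your degrees of freedom, far too little to overturn p around 0.005. Age and motion are similar between groups, and your age covariate handles the usual age dependence of the gap.

So you could say that, in your preregistered test, the autistic men's brains looked about 2.5 years older on average by brainageR than those of typically developing men, after accounting for site, age, IQ and intracranial volume. Put the confidence interval on the slide too. Your numbers imply a 95% interval of roughly 0.8 to 4.2 years.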